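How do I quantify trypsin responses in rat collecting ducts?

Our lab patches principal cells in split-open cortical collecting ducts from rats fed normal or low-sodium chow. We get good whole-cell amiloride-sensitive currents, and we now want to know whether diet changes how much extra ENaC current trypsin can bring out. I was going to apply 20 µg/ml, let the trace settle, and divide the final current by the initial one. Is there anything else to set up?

Best answer: Choose one early reading time and add mock-treated cells for each diet. Your trace may never settle. In mouse tubules, that dose usually produces a peak within 3–5 minutes followed by a decline, while early collecting duct currents creep upward on their own. A final-to-initial ratio can therefore both miss real activation and credit drift to the enzyme.

Those timings come from a single lab's mouse preparation, so locate the peak in rat pilots and lock your schedule before the main experiment.

Switch 4 µM amiloride off and on in two-minute cycles, making sure it washes out fully. Each cycle gives you ΔI, the unblocked minus the blocked current. After two baseline cycles, put trypsin in both lines at time zero. Keep 2 µg/ml soybean trypsin inhibitor in every enzyme-free bath solution.

If your pilots support +3 minutes, compute R = ΔI(+3)/ΔI(−1). From each treated cell's R, subtract the average R of mock-exchanged cells from the same diet. Record past five minutes and plot both groups to see whether activation clearly outruns drift. Show the raw currents too.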